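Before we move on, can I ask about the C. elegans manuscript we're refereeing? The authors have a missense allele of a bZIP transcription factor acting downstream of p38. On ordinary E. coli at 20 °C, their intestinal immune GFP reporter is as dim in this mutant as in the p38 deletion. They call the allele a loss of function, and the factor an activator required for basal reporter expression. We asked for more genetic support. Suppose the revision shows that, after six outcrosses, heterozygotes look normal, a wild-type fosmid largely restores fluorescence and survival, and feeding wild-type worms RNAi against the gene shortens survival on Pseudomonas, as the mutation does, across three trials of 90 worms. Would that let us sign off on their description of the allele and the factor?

The proposed results would tie the phenotype to the gene quite well. Six outcrosses and fosmid rescue make a background mutation unlikely, and three trials of 90 worms should be adequate for a clear survival difference. Normal heterozygotes argue against a strong dominant negative. The remaining issue is whether the mutant protein behaves like an absent one.

At the reporter's promoter, a factor downstream of p38 could work in either of two ways. It could be a simple activator, idle until phosphorylated. Alternatively, it could occupy the DNA as a repressor until phosphorylation relieves that repression or converts it into an activator, a familiar kind of switch among bZIP proteins. In the second case, a missense protein that still binds DNA but no longer responds to p38 would hold the promoter off. The reporter would be exactly as dim as in the p38 deletion, yet removing the protein would brighten it.

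Such an allele could pass every proposed test. In a heterozygote, wild-type protein would compete for partners and sites and might supply enough responsive dimers to look normal. A fosmid, often present in multiple copies, could outcompete the mutant protein. RNAi could shorten survival under either model, because a worm without the factor may be unable to induce its defences on Pseudomonas, or may simply be less healthy, whatever happens to basal expression. The claim concerns fluorescence on ordinary E. coli, and the only experiment that depletes the protein measures survival on a pathogen. Nothing yet shows what the reporter does without the factor.

The revision would therefore not justify signing off on either description. That judgement is firm, although a locked repressor is only an unexcluded alternative and the authors may be right. The report should request basal reporter measurements after removing the gene, by deletion or verified RNAi, in the wild-type, missense and p38 deletion backgrounds. If removal dims the wild type to the mutant level and leaves both mutants dim, their wording stands. If it brightens either mutant, the factor has a repressive activity, and the description must change.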